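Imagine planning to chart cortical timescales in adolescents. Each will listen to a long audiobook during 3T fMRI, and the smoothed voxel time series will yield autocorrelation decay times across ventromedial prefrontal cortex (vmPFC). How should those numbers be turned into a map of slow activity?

The usual model assumes that poor signal adds only white noise, which is not guaranteed. For independent components, measured autocorrelation is wρ(signal) + (1 − w)ρ(noise), where w is the signal's share of variance. White noise lowers it; slow noise could raise it. In adults watching television, smoothed 3T vmPFC voxels with lower tSNR (mean/temporal standard deviation) tend to decay later, though the cause is unsettled and labs' findings differ. So plot decay against tSNR in each adolescent. If negative, regress out tSNR, an unproven correction, report both maps, and favour conclusions common to them.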